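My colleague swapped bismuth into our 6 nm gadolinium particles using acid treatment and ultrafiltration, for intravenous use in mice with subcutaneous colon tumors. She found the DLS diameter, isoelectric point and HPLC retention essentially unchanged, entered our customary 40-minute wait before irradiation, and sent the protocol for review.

Such matching results can arise even when processing removes the smallest particles, because larger ones dominate DLS and the other assays mostly reflect surface chemistry. Near the renal threshold, a hidden 1–2 nm increase may delay clearance by hours. Evidence is limited, so she should check directly. She should size both versions by Taylor dispersion and, regardless, measure tissue and blood metals at 40 minutes, 1, 4 and 24 hours and 7 days, using at least three mice each. Irradiation belongs where blood and nearby tissue have cleared while tumor levels stay high.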